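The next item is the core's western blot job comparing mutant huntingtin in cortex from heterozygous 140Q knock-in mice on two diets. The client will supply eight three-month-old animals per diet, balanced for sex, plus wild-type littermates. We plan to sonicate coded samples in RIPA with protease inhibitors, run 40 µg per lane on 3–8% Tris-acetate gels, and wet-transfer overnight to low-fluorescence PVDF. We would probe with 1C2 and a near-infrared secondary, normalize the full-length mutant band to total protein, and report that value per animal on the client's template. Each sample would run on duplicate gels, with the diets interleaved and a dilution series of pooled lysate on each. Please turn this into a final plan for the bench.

Our main question is whether the full-length 1C2 band will track the amount of mutant huntingtin. Aggregated protein could escape RIPA extraction or stay in the wells, so a diet that altered aggregation might appear to alter abundance. At three months, though, heterozygous 140Q cortex should carry little aggregate, and what forms consists mostly of N-terminal fragments. We can be fairly confident of recovering the full-length protein we intend to report.

Because 1C2 binds the polyglutamine tract, repeat length could also affect the signal. However, inherited differences should be small relative to 140 repeats, and somatic expansion in cortex is limited at this age, so neither is likely to mimic a diet effect. Could we measure the wrong band? Normal mouse huntingtin has too few glutamines to react appreciably, while TBP and endogenous mouse IgG run far below our target at roughly 350 kDa. The wild-type littermates will show whether that region is clear.

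Uneven transfer and saturation are plausible with so large a protein at 40 µg per lane, but the gels and overnight transfer suit its size. Interleaving protects against position effects, duplicates expose a poor transfer, and the dilution series tests linearity for both the band and the total protein stain. We see nothing here that justifies extra work.

We will go ahead as proposed. We sonicate the coded cortex samples in cold RIPA with protease inhibitors and run 40 µg per lane on duplicate 3–8% Tris-acetate gels, with diets interleaved, wild-type controls included and the pooled dilution series on each. After overnight wet transfer to low-fluorescence PVDF, we image total protein and probe with 1C2 and the near-infrared secondary. We then normalize the full-length mutant band to total protein, average the duplicates and enter one value per animal on the client's template.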